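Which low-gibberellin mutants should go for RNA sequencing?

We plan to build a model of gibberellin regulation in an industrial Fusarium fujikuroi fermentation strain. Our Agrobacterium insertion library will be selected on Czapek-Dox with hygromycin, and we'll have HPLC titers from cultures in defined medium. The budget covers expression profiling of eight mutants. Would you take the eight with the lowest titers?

Check their growth first, or your model could end up describing starvation. Selection on Czapek-Dox can recover nutritionally defective mutants in a related Fusarium, though this is unconfirmed for your species or for metabolite screens. Grow bacteria-free, single-spore isolates of the candidates and parent on rich medium. Place 2 μl of washed conidia (10^7/ml), well apart, on potato dextrose agar and plain, antibiotic-free Czapek-Dox. Compare colony size and appearance after a week at 25°C. Give your sequencing slots to the lowest producers that grow like the parent on both media.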